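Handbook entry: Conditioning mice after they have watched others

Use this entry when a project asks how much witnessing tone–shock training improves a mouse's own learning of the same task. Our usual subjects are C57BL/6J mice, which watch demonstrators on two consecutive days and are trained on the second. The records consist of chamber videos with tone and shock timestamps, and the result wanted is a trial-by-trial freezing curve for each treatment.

The two-day schedule contains two nights, one before each observation, and observers must spend both with familiar cagemates. Brief isolation is often used to raise social motivation, but in this strain, starting it just 24 hours before observation weakens subsequent fear acquisition.

1. House observers in stable groups of about four, apart from demonstrators, for two to four weeks so that they become familiar. Adults need compatible same-sex groups.
2. Transfer each whole group to a clean cage 24 hours ahead, preserving its membership.
3. Give each observer five minutes in the chamber and one unsignaled two-second, 0.5 mA shock, because the effect is established in primed animals.
4. Have it watch two demonstrators receive ten pairings at 120-second intervals, with the shock ending a 30-second tone. Leave waiting mice outside the room, since calls alone can teach fear.
5. **Return observers to their usual cagemates overnight**, then repeat observation. Nobody knows which night matters more, so protect both.
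6. Hold each observer alone in a clean cage for only about 15 minutes, keeping separation brief. Deliver five tone-only trials and then five pairings, at a piloted intensity that leaves room for freezing to rise.
7. Divide immobile time by scored time and multiply by 100. Score 30 seconds on tone-only trials and the first 28 on pairings, to exclude the shock.
8. Report trials 1–6 as socially acquired fear and 7–10 as direct acquisition, because the first paired shock follows the scoring of trial 6.
9. Compare with identically housed and primed mice whose demonstrators heard only tones. Add an unpaired group, because distress also raises freezing nonassociatively.

The housing rule rests on limited evidence from young mice in mixed-sex, mixed-strain cages, and isolation might affect conditioning generally. To find out, cross housing with observation and test the interaction. Check adults and other strains before assuming they behave alike.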